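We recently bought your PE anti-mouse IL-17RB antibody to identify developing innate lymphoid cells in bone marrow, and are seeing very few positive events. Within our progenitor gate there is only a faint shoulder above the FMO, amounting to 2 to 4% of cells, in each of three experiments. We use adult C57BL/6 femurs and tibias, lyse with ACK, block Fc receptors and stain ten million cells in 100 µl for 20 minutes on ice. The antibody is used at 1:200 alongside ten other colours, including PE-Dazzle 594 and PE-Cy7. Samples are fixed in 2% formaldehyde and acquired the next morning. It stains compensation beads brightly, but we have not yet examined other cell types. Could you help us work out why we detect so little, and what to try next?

Your 2 to 4% may be real, as IL-17RB is largely confined to ILC2-lineage cells within a broad progenitor gate. If that gate requires α4β7, it may exclude your targets, because α4β7 falls as IL-17RB appears. Spread from PE-Dazzle 594 and PE-Cy7 could also obscure dim staining, followed by insufficient antibody or overnight fixation. Bright beads confirm fluorescence, but not antigen recognition.

The quickest check is to gate lineage-negative CD127⁺ ST2⁺ CD25⁺ ILC2s in your existing files. Clear staining there means the antibody works. Then, panel permitting, plot PD-1 against IL-17RB on lineage-negative CD127⁺ CD135⁻ ST2⁻ IL-18Rα⁺ cells, without an α4β7 gate. Early ILC2-committed precursors are double positive, and late ones are PD-1⁻ IL-17RB⁺.

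If the ILC2s are dim too, titrate from 1:25 to 1:200 on three million cells in 100 µl for 45 minutes on ice, omitting both tandems. Compare fresh and fixed aliquots, then restore the tandems, moving those markers if separation suffers.

Should fresh ILC2s remain negative, please send us the lot number and plots so we can investigate the vial.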